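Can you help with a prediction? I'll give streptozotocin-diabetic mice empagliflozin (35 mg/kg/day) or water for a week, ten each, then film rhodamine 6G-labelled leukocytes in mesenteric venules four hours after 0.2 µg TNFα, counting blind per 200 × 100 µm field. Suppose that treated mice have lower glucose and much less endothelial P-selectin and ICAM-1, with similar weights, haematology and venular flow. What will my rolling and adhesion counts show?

I start from what the two molecules do. P-selectin captures leukocytes and supports rolling, while ICAM-1 binds their β2 integrins for firm arrest. Much less of both should reduce both counts. Now I'll imagine that the experiment misled me despite good controls, and ask how.

Perhaps treated mice simply had fewer leukocytes passing through. Lowering glucose can reduce diabetic overproduction of neutrophils and monocytes, and halving the supply could roughly halve the counts without changing adhesiveness. But haematology and venular flow are similar here, so delivery should be similar too. What a baseline blood count could miss is a difference appearing only after TNFα. That would have to be large and specific to treatment, and I have no reason to expect it. A differential count at filming would settle it.

Or perhaps I found little difference in rolling because TNFα also induces E-selectin, which can support rolling at four hours. In addition, cells that fail to arrest may keep rolling. These effects could make the fall in rolling smaller than the fall in P-selectin. To erase it, though, they would have to compensate almost fully for a major loss of capture, and less inflamed endothelium is unlikely to supply extra E-selectin.

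Finally, rhodamine 6G also labels platelets, and blinding would not prevent me from miscounting them. They are much smaller than leukocytes, however, and are readily excluded by size, so this is unlikely to create the difference.

I predict fewer rolling leukocytes and fewer firmly adherent leukocytes per field in the empagliflozin group, with the remaining rollers probably moving faster. With similar blood counts and flow, I would read that as reduced leukocyte recruitment by a less adhesive endothelium.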